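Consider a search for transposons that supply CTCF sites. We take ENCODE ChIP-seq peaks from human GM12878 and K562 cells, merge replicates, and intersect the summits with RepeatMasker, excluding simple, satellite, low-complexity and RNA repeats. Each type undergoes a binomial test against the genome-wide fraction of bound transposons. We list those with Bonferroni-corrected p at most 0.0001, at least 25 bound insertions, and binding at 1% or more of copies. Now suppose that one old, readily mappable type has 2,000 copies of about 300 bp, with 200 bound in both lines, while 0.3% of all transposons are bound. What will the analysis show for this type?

I start with what CTCF encounters. It repeatedly binds and leaves accessible motifs, and crosslinking captures that occupancy across many cells. Summits at the same 200 copies in two lines suggest persistent sites, and I see no reason for handling to favour this one repeat type.

At the background rate, I expect 2,000 × 0.003, or six, bound copies. Seeing 200 means 10% occupancy and about 33-fold enrichment.

Could the background model have created that? A per-copy test favours long elements and ignores differences in mappability and genomic neighbourhood. But 300 bp is an ordinary length, and good mappability or residence near open chromatin might plausibly raise the expectation by a factor of a few. Even a fivefold increase gives only 30 expected copies. I would need a background more than roughly twentyfold higher to threaten significance, so the choice of test could matter for borderline types but hardly for this one.

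I expect this type to be listed as strongly enriched in both GM12878 and K562. Its p value will be far below the corrected threshold, and 200 insertions and 10% of copies comfortably clear the other two filters. It is a convincing candidate source of CTCF sites.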